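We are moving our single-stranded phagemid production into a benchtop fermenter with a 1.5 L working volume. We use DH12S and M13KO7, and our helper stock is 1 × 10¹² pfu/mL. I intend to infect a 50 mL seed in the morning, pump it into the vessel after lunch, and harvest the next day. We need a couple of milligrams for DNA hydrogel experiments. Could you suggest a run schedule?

Leave the seed uninfected and add the helper to the full vessel. With this host and helper, the harvest is set by how many cells are infected at the start, and their descendants cannot be relied on to multiply it. Your thirtyfold expansion could produce plenty of biomass and almost no product.

Inoculate selective 2xYT at 37 °C and let all 1.5 L reach OD600 0.6. Dosing at 0.05–0.1 would probably give several times less DNA. For an MOI of 3, you need 3 × 0.6 × 8 × 10⁸ × 1,500, or about 2.2 × 10¹² pfu, which is 2.2 mL of your stock. There is no benefit in exceeding an MOI of about 5.

Mix it in, minimize stirring for 30 minutes, and restore normal agitation for 90 minutes. Then add kanamycin to 75 µg/mL and run overnight with good aeration and no added medium.

Not every lab sees the same dilution penalty, so try both schedules in small flasks first. Also check digested particles from 1 mL of the fermenter harvest on a gel before committing columns.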